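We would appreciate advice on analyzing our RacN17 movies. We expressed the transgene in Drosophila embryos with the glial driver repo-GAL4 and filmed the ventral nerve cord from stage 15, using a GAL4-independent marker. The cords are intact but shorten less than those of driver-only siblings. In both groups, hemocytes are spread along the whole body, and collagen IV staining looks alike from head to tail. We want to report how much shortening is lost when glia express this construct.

Cord length reflects both the function you disrupted and any damage the manipulation causes elsewhere. That becomes a problem when RacN17 is expressed in hemocytes, which then remain in the head and overload it with collagen IV. Those embryos condense worse than embryos without hemocytes, so measuring the need for hemocytes requires eliminating them.

Your construct is in glia, your hemocytes disperse, and collagen is distributed as in controls. There is no anterior overload, so go ahead with the direct sibling comparison.

1. Measure each cord at the same starting and ending ages, tracking the tail in between.

2. Work out S = (initial length − final length)/initial length for each embryo, and average within genotypes.

3. Report 1 − S(glial RacN17)/S(sibling) with a confidence interval, treating embryos as the replicates.

4. If timing interests you, repeat this for the first three hours and the following nine.

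Describe the answer as the proportion of shortening lost through glial expression of dominant-negative Rac. Your existing movies are suitable for that.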